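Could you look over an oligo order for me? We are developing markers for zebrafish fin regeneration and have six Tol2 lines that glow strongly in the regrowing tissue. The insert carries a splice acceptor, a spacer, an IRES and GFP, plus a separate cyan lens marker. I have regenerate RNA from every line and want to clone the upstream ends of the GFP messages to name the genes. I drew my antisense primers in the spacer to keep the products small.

Move all the primers into the GFP coding sequence before you order. Green fins prove that GFP is in the message, but they say nothing about the spacer. If a host exon joins a cryptic acceptor just ahead of GFP, your spacer and IRES leave with the intron. You would get empty lanes, or amplify a rare, conventionally spliced message and mistake it for the main one.

Start by aligning GFP with your cyan marker. They may be nearly identical, so put distinguishing bases at the primers' 3' ends where possible, and keep eye tissue out of your preparations.

For 5' RACE, reverse transcribe from roughly 200–300 bases into GFP. Use an outer antisense primer at 120–180 and an inner one at 50–100. Clone the small bands along with the large ones, because a product too short to contain the IRES may be exactly the one you need.

In each clone, begin at GFP and work backward until agreement with the plasmid ends. Let that point define the junction. Remove all vector bases, then align what is left to the zebrafish genome. You should find a splice donor on the fish side, and an AG in the plasmid immediately before the retained sequence. A hit tens of kilobases ahead of a coding region may be an unannotated untranslated exon.

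Next, use flanking PCR on fin-clip DNA to verify that the insert sits downstream of the exon and points the same way. See whether all six lines share an acceptor. Wherever the IRES is missing, examine the host reading frame, since GFP translation may now depend on it.

This bypass is documented for one mosquito construct, and the primer positions are reasoned starting points. Your fish may splice as designed. GFP primer sites survive either way, and if your clones show that the spacer is retained, you can use it for later lines.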